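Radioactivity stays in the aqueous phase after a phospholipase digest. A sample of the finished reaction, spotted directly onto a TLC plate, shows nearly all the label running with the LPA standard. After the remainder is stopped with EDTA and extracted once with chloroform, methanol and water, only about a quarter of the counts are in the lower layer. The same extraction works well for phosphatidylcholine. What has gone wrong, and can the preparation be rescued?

The digest worked, and your LPA is almost certainly recoverable from the upper phase. With one acyl chain and an ionised phosphate, it favours aqueous methanol at neutral pH, unlike phosphatidylcholine.

- Recombine the layers, add HCl to about 0.1 M in the upper phase (pH 2 or below), mix cold and spin.
- Collect the lower layer and re-extract twice with chloroform, counting both phases before discarding anything.
- If counts remain above, evaporate the methanol and extract twice with water-saturated 1-butanol, keeping the upper layer this time.

Work promptly and wash the pooled chloroform with a little methanol/water before drying, since residual acid promotes acyl migration and hydrolysis. Count that wash too, and confirm the product by TLC. Next time, acidify before extracting or go straight to butanol.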